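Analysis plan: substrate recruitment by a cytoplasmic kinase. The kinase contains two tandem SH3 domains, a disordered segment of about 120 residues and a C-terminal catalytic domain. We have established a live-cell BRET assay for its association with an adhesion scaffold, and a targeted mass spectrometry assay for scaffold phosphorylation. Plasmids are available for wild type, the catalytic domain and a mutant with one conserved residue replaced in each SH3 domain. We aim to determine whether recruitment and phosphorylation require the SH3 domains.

1. The primary comparison will be wild type against a new construct lacking both SH3 domains. We will cut at the edges of the predicted folds and retain everything else, including the entire disordered segment. Neither existing variant can replace it. Altered domains left in place may impair an otherwise competent kinase, while the catalytic fragment lacks a segment that may help recruit the scaffold. Both could fail even if the SH3 domains are unnecessary.

2. Association and phosphorylation will be analysed separately. BRET will be compared at matched donor and acceptor levels against a noninteracting control. Because shortening a protein can change tag geometry, differences will be checked by co-immunoprecipitation. Phosphopeptide signal will be divided by total scaffold signal, with empty vector and kinase-dead samples defining background.

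3. If the deletion retains both functions at comparable expression, we will report the domains as dispensable under these conditions. Failure of the substitution mutant will not overturn that conclusion.

4. If it loses either function, we will withhold judgement until we have tested alternative boundaries and checked folding or autophosphorylation. Should the domains prove structurally integral, we will use validated surface substitutions.

5. The isolated SH3 pair and the catalytic fragment will serve to map binding. Association by the pair will establish sufficiency only. Any paralog will have its boundaries determined afresh.

6. Ligand recognition will be examined afterwards by changing exposed contact residues. Dependence on the scaffold's proline-rich motifs will be tested separately, since another kinase region might recognise them too.

7. A related kinase naturally lacking SH3 domains, if available, will provide a cross-check.

This ordering rests on limited, largely qualitative evidence from ubiquitin ligases, so all variants will be run together to see whether they disagree here. Conclusions will not extend to endogenous expression or other substrates.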